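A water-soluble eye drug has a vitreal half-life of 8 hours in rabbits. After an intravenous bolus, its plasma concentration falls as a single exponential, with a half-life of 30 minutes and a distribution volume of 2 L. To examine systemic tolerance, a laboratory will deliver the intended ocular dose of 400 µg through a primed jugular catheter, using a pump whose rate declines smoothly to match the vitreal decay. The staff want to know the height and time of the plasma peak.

Begin by tracing the drug's path to the blood. After injection into the eye, drug leaving the vitreous can pass through an intermediate stage nearly as slow as vitreal elimination itself. Plasma may then peak at 10–24 hours when a direct model predicts about 2. Such experiments call for simulations with and without a transit compartment.

Here, however, the pump empties into a vein. No ocular tissue lies between the source and the blood, so the ordinary model with first-order input is correct.

1. Convert the half-lives to rates. The input constant is k1 = ln 2/8 = 0.0866 per hour, and the elimination constant is ke = ln 2/0.5 = 1.39 per hour.

2. Write the balances for undelivered drug, A, and drug in the body, C. These are dA/dt = −k1·A and dC/dt = k1·A − ke·C, with A starting at the dose D and C at zero. The monoexponential bolus curve makes a peripheral compartment unnecessary.

3. Solve and divide by the volume V. The concentration is (D/V)·[k1/(ke − k1)]·[exp(−k1·t) − exp(−ke·t)].

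4. Locate the maximum with Tmax = ln(ke/k1)/(ke − k1). This gives about 2.1 hours, when the predicted concentration is about 10 ng/mL.

5. Draw blood frequently during the first 4 hours, then at widening intervals to 48 hours, which covers six input half-lives.

6. Compare the measured rise, peak and tail with the prediction. The tail should halve every 8 hours, and the total area should equal D/(ke·V), or about 144 ng·h/mL.

This calculation describes the infusion only. Findings on delay after actual eye injections are mixed across laboratories, so check early and late plasma samples after intravitreal dosing before claiming that the pump reproduces that route.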